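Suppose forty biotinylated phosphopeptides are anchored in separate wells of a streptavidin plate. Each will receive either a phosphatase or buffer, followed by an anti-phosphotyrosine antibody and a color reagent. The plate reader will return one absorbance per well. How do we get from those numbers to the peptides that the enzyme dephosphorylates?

Absorbance is roughly proportional to the phosphopeptide present multiplied by how efficiently antibody detects it. The treated-to-buffer ratio therefore equals the fraction of phosphopeptide remaining multiplied by the relative detection efficiency. One number cannot determine both factors, so here, as on antibody-stained arrays, a pale well does not establish phosphate removal.

What settles the matter is a measurement of product. Use 1 − (treated absorbance / buffer absorbance) to rank candidates, then incubate soluble versions with enzyme, including a known substrate and a random non-hit. Accept as substrates those whose dephosphorylated form accumulates on HPLC.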